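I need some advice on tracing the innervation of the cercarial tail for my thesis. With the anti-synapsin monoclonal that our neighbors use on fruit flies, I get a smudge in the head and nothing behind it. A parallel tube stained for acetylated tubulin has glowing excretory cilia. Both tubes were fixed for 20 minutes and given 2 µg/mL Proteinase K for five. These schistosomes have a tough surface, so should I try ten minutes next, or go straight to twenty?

Go to zero minutes. The glowing cilia show that antibody can already get inside, but they tell you nothing about whether neural epitopes survived. Your present dose often wipes out tubulin labeling in nerves, and the enzyme harms synapsin staining as well, most likely by digesting what the antibody recognizes.

Start over with unfixed cercariae, since digestion cannot be reversed. Extend fixation in 4% formaldehyde to 2 hours. After a rinse in PBS plus 0.3% Triton X-100, open the tegument using only 1% SDS in PBS for 20 minutes. Rinse again, block, and give each antibody a night at 4 °C, with more than 2 hours of washing in between.

You are looking for two cords along the tail, together with a distinct neuropil in the head. Should they be faint, turn to tyramide amplification, which is reported to improve signal-to-noise.

This advice rests on qualitative observations, and it is unknown how much the longer fix and the SDS each contribute. Adopt both, and carry one tube through your old procedure for comparison.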